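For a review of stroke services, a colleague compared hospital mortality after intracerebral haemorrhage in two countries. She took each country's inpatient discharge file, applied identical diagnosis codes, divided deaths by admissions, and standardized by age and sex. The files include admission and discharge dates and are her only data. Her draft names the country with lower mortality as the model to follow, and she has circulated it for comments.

Rerun the comparison without any same-day stays in either country, dividing the remaining deaths by the remaining admissions. If one country bills emergency department deaths as outpatient visits, its inpatient file loses rapidly fatal bleeds, and the other is penalized for counting them. Identical codes cannot repair that.

The evidence for this correction comes from heart attacks, so check both countries' billing rules and day-zero death shares. If early deaths are recorded alike, keep the original ratio. Otherwise report both, noting that exclusion understates mortality. Neither ratio alone establishes better care.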